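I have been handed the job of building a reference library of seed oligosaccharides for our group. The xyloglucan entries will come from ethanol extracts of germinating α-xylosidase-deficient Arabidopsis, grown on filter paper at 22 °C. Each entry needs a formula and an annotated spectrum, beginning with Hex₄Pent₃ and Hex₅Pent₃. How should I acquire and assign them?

I will be attaching names to peaks from an unpurified family of molecules. Wherever one number serves as identification, unrelated differences can produce the same value, and the expected answer usually wins. Selections for self-cleaving DNA suffer from this: salt lets certain uncut strands fold and run with the cut ones, so they are collected as catalysts.

In MALDI, my equivalent would be a step of 16 Da above a sodium adduct. Potassium exchange and oxygen addition both produce it, within about 0.02 Da. By writing "potassium" automatically, I would merge two compounds into one entry, and everyone using the library would overcount the unmodified sugar.

Oxidized forms can be a large part of the free xyloglucan pool in this very material, so the entries should rest on high-resolution negative-mode LC-MS/MS. I will search the pairs 1061.341/1077.336 and 1223.394/1239.389, whose 15.995 Da spacing cannot come from a metal in deprotonated ions. Then I will fragment the heavier members. Those losing 136 Da, where an ordinary reducing-end hexose loses 120, get their own entries as oxidized sugars. Any without usable fragments will be marked tentative.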